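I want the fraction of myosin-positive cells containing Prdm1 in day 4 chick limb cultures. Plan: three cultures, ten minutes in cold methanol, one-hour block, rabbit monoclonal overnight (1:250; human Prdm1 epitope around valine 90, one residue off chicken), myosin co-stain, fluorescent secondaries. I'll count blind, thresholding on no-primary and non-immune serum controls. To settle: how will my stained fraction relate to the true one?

Let's start with what separates our stained cells from the controls. Only the stained cells see this antibody's binding site, so if it recognises an unrelated chicken protein, neither control will subtract that signal. To inflate our count, though, that protein would have to be abundant enough to cross threshold in myosin-positive cells lacking Prdm1. We have a monoclonal against one epitope whose chicken counterpart is nearly identical, so Prdm1 is much the likeliest target. Changing species does not in itself give us a reason to expect a strong second one.

Next we can ask whether that one changed residue costs us binding. If it is a key contact, it could, but only a few residues in an epitope usually dominate, and single differences are often tolerated. Methanol precipitates proteins without cross-linking them and generally leaves peptide epitopes accessible, while overnight incubation helps with a modest loss of affinity. A serious failure would probably show itself as almost no staining, which we should not read as absence of Prdm1.

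Finally, does the background really cancel? Serum at 1:250 contains roughly 40 µg/mL IgG, usually well above a diluted monoclonal, so it could set our threshold too high. That would mainly cost us dim cells, and matching IgG concentrations avoids it. If we keep the myosin co-stain in the controls, they also account for any bleed-through from that bright channel.

So we should expect the stained fraction to approximate the true fraction of myosin-positive cells containing Prdm1, perhaps falling slightly short through missed weak expressers. Nothing here predicts a large bias in either direction. We can go ahead and report it as the fraction with detectable Prdm1 immunoreactivity. Loss of signal after knockdown would confirm the identity, which these two controls alone cannot do.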